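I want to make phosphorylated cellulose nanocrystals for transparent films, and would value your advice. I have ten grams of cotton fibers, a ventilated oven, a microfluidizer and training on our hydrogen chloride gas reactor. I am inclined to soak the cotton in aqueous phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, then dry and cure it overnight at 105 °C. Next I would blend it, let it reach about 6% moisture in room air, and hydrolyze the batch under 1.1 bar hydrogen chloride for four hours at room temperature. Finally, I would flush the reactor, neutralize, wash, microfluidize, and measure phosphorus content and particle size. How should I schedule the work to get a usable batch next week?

The final size measurement will show nanocrystals only if the acid has cut the cellulose chains, because a microfluidizer alone mostly gives long fibrils. That cutting depends on hydrogen chloride dissolving in the thin water layer on the fibers and making it intensely acidic. So what will actually be on those fibers when they enter the reactor?

Ten grams of cotton is about 62 millimoles of glucose units. The recipe therefore adds roughly 17 grams of urea, 3 grams of phosphoric acid and 3.7 grams of monosodium phosphate, with no washing until after hydrolysis. Will curing remove the urea? Some will decompose, but at 105 °C I expect much to remain. Urea binds hydrogen chloride, while ammonium and sodium phosphates consume more. Even half the urea is about 145 millimoles, against roughly 45 millimoles of gas per liter at this pressure. A continuous supply could replace the gas, but the fibers would still sit in a salty, hygroscopic coating that weakens the acidity.

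Is 6% moisture too little? On clean cotton that is about 33 millimoles of water, and cutting one bond in a hundred consumes only 0.6, so it is ample. Would the acid strip off the phosphate? Phosphate monoesters hydrolyze slowly at room temperature, so four hours should leave most intact. The mild cure also seems reasonable, since running overnight compensates for slower reaction.

I am fairly confident that leftover reagents are the main risk, so I would add a thorough wash before the gas step. Soak on Monday and cure overnight. On Tuesday, blend and wash until the rinse conductivity is low and steady, then spread the fibers thinly to dry through Wednesday to about 6% moisture. Hydrolyze, flush, neutralize and begin the final washing on Thursday. On Friday, finish washing, microfluidize, and measure phosphorus and particle size. That order gives you a reasonable prospect of a usable batch within the week.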